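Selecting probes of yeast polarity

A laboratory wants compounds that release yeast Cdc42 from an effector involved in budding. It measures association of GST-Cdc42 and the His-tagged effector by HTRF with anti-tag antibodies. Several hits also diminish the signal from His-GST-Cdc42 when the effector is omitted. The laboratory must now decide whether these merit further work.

Activity without the effector does not establish an artefact, because Cdc42 is still present and its ligands may alter the signal. Retain these hits and titrate them against His-GST alone, matching the dual-tagged protein's concentration, antibodies and buffer. Reject those that inhibit it at about their screening potency. Where that curve stays flat, measure direct binding to GST-free Cdc42 by thermophoresis or surface plasmon resonance. This last test is necessary because the pattern has little validation and could also reflect aggregation or unfolding of the target.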